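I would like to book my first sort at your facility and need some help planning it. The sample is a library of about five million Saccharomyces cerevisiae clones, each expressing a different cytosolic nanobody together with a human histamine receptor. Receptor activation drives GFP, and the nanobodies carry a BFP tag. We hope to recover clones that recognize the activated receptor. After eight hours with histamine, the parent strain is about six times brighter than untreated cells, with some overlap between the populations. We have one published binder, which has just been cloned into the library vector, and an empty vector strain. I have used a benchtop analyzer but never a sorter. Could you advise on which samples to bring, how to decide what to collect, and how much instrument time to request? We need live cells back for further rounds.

Request four hours for the sort, but first test your published binder against empty vector (ideally also an irrelevant nanobody) on your analyzer, with no, half-maximal and saturating histamine. An active-state nanobody can lower GFP by blocking G protein coupling, but it can also raise it, probably by helping more receptor reach the yeast surface. Either effect can dominate, so let the background-subtracted ratio of binder to control set your sort direction. If there is no clear shift, collect both tails separately.

Bring those controls, the treated and untreated library, nonfluorescent cells, and GFP-only and BFP-only cells. Stagger the inductions to keep each near eight hours. Supply at least 100 million treated library cells at about 10 million per mL in PBS with 0.1% BSA, filtered through 40 micron mesh and kept on ice.

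We would gate on single, BFP-positive cells and collect the 1 to 5% shifted furthest toward your binder's response. Given the overlap, expect three or four rounds, tightening gradually so you keep modest responders. If you collect dim cells, broken receptors and reporters will enrich too. If you collect bright cells, counterselect without histamine, keeping cells at control baseline to remove constitutive activators and reporter mutants. Either way, retest recovered plasmids in fresh yeast, then confirm active-state preference with an agonist affinity shift.

Tenfold coverage means 50 million cells, or about three hours at 5,000 per second, plus setup. Bring collection tubes containing 2 mL of selective glucose medium with penicillin and streptomycin. Afterward, plate a small aliquot to count survivors, and freeze part of each outgrowth.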